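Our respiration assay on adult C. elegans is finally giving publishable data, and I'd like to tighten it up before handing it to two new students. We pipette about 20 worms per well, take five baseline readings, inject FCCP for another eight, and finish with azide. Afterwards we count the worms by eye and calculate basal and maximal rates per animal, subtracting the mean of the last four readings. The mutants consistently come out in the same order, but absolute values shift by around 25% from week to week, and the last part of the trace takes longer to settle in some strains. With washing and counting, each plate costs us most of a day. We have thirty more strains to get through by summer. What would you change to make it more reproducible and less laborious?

I'd first fix the azide subtraction. If those four readings are still falling, you underestimate respiration in slower strains. Extend to about eight and average the last two or three once flat. Reanalyse existing traces using the final reading to check that the ranking holds.

- Run N2 on every plate and report strains relative to it, with six to eight wells each on three separate days.
- Standardise age, feeding, time from washing to reading, and actual assay temperature, the likeliest sources of weekly drift.
- Photograph wells after azide and count in Fiji, which also gives body size.
- Wash strains in parallel by settling, and use 0.01% Triton X-100 to stop worms sticking to tips.
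- Freeze single-use FCCP aliquots.

Have both students run the same reference strains before starting the thirty.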